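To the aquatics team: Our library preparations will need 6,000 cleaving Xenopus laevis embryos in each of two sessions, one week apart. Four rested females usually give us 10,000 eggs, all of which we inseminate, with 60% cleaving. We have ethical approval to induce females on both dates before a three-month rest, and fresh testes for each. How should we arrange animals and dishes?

Permission for a repeat induction is the first thing people query, and you already have it.

The difficulty is that you would return to a recently used supply with nothing in reserve. If its usable fraction slips while its size stays constant, processing more cannot help, because there is no more. Your four females might fill every dish again and still give only about 3,900 embryos.

At seven days, expect roughly the original egg number and plan for about two-thirds of the original cleavage proportion. We are surer of the first than the second, and don't know what causes the decline. Using 0.65 × 60%, or 39%, you need about 15,400 eggs. At 2,500 each, that means six or seven re-induced females, so put seven on the schedule if your approval covers them. Keep the same dishes per female, record each one's first-week count and cleavage to refine the estimate, and keep clutches separate, since any one can fail.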